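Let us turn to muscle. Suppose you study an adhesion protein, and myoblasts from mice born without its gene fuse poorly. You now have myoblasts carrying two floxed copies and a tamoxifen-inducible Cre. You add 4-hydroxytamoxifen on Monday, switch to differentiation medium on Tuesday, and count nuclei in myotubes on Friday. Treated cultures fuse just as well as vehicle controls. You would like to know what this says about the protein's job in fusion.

A quick write-up would call the protein dispensable for fusion, although the cells may have fused with plenty of it still on their surface. Monday is merely when you activated Cre. Excision takes time, some cells escape it, and the message and protein already made must then decay. Differentiating myoblasts stop dividing, so they no longer even dilute their supply by division.

So what should you do? First, collect cells daily from induction through fusion and measure excision, using a reporter within the floxed allele or quantitative genomic PCR.

Second, and this matters most, measure the protein in excised cells at each time. Subtract background from their staining intensity, then divide by the background-subtracted intensity of controls at the same stage. That is the fraction remaining. You should predict the null phenotype only if most cells have lost the protein before fusion begins.

Third, compare excised and unexcised cells in the same culture. If the excised share shrinks as differentiation proceeds, escapees may be favoured. If it grows, excision is probably continuing and being tolerated. Remember that nuclei in a myotube share cytoplasm, so the cleanest protein measurements come before fusion.

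Fourth, check something downstream, such as a signal that the protein controls. A weaker signal shows that you have had a biochemical effect, but the cells may still have enough to fuse.

Fifth, run the constitutive null cells alongside, confirming that they are otherwise healthy. You can also induce several passages earlier, provided you verify protein loss again and include treated Cre-only controls.

Until then, your conclusion is that fusion tolerates the reduction you achieved. While protein remains, you cannot tell whether the remainder is doing the work or whether the requirement had already passed. A short-lived protein from a readily excised allele might well be gone in time, and your time course will tell you.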